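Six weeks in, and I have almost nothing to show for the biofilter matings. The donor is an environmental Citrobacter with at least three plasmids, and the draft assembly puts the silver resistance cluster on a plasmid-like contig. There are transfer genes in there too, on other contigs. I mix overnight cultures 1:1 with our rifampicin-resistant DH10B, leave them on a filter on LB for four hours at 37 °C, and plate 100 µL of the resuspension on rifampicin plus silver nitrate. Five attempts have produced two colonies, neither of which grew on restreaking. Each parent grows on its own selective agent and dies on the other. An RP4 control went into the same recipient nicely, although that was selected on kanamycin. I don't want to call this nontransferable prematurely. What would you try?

I would suspect the silver selection first, which your RP4 control didn't test. The sil system often gives little resistance until induced or derepressed by mutation, so real transconjugants may die.

- Measure both parents' silver MICs on fresh, salt-free LB agar kept dark, because chloride precipitates silver. Allow one to two hours of nonselective recovery, then plate at several concentrations just above the recipient's MIC, alongside parent-only controls. Better still, select for another resistance on that contig and screen for sil by PCR.
- Temperature is the next suspect. Silver clusters often sit on IncHI2 plasmids, which transfer poorly at 37 °C. Compare overnight matings at 25, 30 and 37 °C.
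- Transfer may simply be rare, so pellet the whole resuspension and spread it over several plates. Count both parents to establish your detection limit.

Run these together. Colonies only from cooler matings implicate temperature, while sil-positive colonies only on the alternative marker implicate selection.

Meanwhile, close the assembly with long reads to see whether sil shares a molecule with the transfer genes. If matings still fail, tag the plasmid with an antibiotic cassette and try a helper plasmid. Check the plasmid size in any rare transconjugant, since sil could have hitched onto another plasmid. Otherwise, report transfer as undetected below your measured limit.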